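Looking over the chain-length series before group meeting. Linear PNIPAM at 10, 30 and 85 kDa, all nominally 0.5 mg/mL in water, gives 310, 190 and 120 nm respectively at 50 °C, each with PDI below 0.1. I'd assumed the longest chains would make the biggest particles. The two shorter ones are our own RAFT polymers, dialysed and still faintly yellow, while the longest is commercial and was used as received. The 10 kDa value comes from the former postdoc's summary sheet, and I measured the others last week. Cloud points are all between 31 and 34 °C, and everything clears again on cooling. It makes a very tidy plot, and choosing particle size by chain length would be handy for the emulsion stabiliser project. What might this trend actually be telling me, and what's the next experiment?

My best bet is that the trend reflects how soon aggregation stops, with end groups mattering as well as chain length. Each particle contains many chains, so longer ones needn't give bigger particles. They can give smaller ones, because entangled, collapsed globules merge less readily on collision.

However, your series changes chemistry too. The yellow colour suggests the RAFT ends are still attached, and these often hydrophobic groups count for most on the shortest chain. The commercial polymer may carry charged initiator fragments or residual surfactant, either of which limits growth. The 10 kDa point is also the least certain, since faster heating and lower concentration both give smaller particles, and the postdoc's protocol may have differed. Low PDIs and normal cloud points don't separate these explanations.

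Next, I'd measure all three side by side, adding a dialysed portion of the commercial polymer. Make fresh 0.5 mg/mL solutions from dried material in the same water, dissolve overnight in the fridge, and put equal volumes into the DLS preheated to 50 °C. Read at 10, 30 and 60 minutes, with three separate preparations each. If the 10 kDa value moves, the old number wasn't comparable. If dialysis changes the commercial sample, small impurities were contributing. Measure zeta potential warm too, as a markedly more charged commercial sample would point to electrostatic stabilisation.

If the trend survives, make a roughly 85 kDa polymer with the same RAFT agent, which is the cleanest test of length. Removing the RAFT end from some 10 kDa material would test the end group directly.

For group meeting, show the plot as preliminary, with the points labelled by source. For the emulsion project, try varying heating rate and concentration with one polymer, which may give you a similar size range more easily. These particles dissolve on cooling, so they'll need crosslinking if they must remain particles at room temperature.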